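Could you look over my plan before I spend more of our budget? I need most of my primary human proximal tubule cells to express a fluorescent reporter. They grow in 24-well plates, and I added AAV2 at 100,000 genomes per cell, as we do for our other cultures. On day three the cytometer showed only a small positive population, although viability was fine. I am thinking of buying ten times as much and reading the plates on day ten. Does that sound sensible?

Spend the money on a small aliquot of AAV6 with your existing cassette. AAV2 serves many cultures well, but it tends to leave most human renal epithelial cells unlabelled, whereas AAV6 can reach nearly all of them at your present dose. Count a spare well, then treat parallel wells with each serotype at 100,000 genomes per cell. Run flow at 72 hours, gating on cells that received nothing. Published support is slim, so let those wells decide. Revisit dose and timing only if both serotypes leave you short.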